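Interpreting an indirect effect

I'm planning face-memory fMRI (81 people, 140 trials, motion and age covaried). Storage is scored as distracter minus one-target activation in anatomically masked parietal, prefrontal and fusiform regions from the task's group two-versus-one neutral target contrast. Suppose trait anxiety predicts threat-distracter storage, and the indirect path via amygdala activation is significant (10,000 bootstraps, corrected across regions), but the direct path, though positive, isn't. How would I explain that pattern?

Let's draw anxiety, amygdala and storage as a triangle, then put ourselves in the scanner. We are trying to remember one face when a threatening one appears beside it. Our amygdala responds, more strongly if we are anxious, and gives that face priority. During the wait we may keep holding it alongside the target, until the probe arrives. Minutes later, after many repetitions, we are probably less startled and more tired. That habituation would mostly weaken the path, and evidently has not erased it.

Are we still holding the face when the signal is measured? Blood flow lags by seconds, so a brief capture of attention can blend with maintenance. Our regions were selected for responding to memory load with neutral faces, which makes storage a reasonable reading, especially in parietal and prefrontal cortex. It remains a proxy, but some contribution from encoding would still fit threat gaining unwanted access to the memory system.

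Now we look at the direct arrow, where the temptation is to read nonsignificant as zero. The total effect equals the indirect effect plus the direct effect, and those two estimates have different uncertainties. With 81 people, a standardised direct effect of roughly 0.2 could easily miss significance. There is nothing contradictory about detecting one path and missing the other.

So we would say that more anxious people show greater amygdala activation, which in turn predicts more threat-distracter storage at a given anxiety level, and that this pathway statistically accounts for a significant part of the anxiety–storage association. We would report both paths with confidence intervals and call it mediation, without claiming it is complete. It fits the amygdala helping irrelevant threat into working memory, although concurrent measurements cannot establish that causal direction.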